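An immunologist would naturally assume that equal attractant inside and outside a collagen droplet gives cells no direction to follow. They can drift outward anyway, possibly because collagen soaks up attractant and creates a slight gradient. Subtract that drift and you underestimate migration. More generally, a control built by intervening may contain part of the very effect you want to measure.

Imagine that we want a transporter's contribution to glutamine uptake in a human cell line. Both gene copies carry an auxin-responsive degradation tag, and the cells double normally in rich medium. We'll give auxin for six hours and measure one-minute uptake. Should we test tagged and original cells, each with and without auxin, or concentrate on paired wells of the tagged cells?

Our auxin-free wells are also a constructed control. Their equivalent of the outward drift would be transport already lost to the tag, or to degradation without auxin. Paired wells would cancel that loss, and we would underrate the transporter.

Malaria parasites with a TetR-DOZI knockdown switch can grow well yet transport poorly even before knockdown, while anhydrotetracycline is supplied to maintain expression, probably through incomplete rescue. Our switch works differently, so this is grounds for checking, and the first design provides the check. Measure initial uptake per cell in all four groups, and compare each tagged arm with the unmodified parent. If untreated tagged cells match it, the paired comparison stands. If both arms are equally low, both are defective, and their agreement cannot show that normal transporter levels are unnecessary.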